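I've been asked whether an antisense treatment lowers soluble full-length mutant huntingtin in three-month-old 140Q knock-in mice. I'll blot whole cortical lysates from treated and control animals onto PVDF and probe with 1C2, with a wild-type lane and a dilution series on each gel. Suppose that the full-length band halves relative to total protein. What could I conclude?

Saturation would be most people's worry, but the dilution series will show whether I'm in the linear range. I am also using one detection method on a protein that comes in several forms. Methods can overlook some forms, which misleads whenever the conclusion depends on those.

For huntingtin, the vulnerable form is the exon 1 fragment, which 1C2 can miss and PVDF can lose. Laboratories disagree about this, so anyone measuring it should check with mEM48 on nitrocellulose, using a repeat-matched exon 1 control because its apparent size depends on the gel.

My question, though, concerns only full-length protein, which runs far above that fragment and is detectable by this method. The fragment could vanish from every lane without changing my ratio. I'll keep 1C2 and PVDF, and if the halving holds across animals, report about 50% less soluble full-length mutant huntingtin.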